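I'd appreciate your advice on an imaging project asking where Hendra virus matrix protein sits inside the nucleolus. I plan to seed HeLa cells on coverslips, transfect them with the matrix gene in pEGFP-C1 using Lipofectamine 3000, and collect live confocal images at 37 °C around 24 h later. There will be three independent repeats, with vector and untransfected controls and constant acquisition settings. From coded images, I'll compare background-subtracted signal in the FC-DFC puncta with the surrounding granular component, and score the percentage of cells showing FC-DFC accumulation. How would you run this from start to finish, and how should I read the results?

The green signal reports where EGFP is concentrated, so the first question is whether something other than targeting could produce nucleolar spots. Free EGFP is diffuse and usually relatively dim in nucleoli, making the tag alone an unlikely source. Overexpressed matrix protein can self-associate, but aggregates would be expected mainly in the brightest cells, with irregular sizes and positions. Several regular intranucleolar puncta in modestly expressing cells would be hard to explain that way.

The second question is how the FC-DFC is recognised. Regions chosen because they are bright will give a ratio above one even from noise, although that small bias cannot create distinct, severalfold brighter puncta. Brightness also does not establish their identity, so a subset should carry a weakly expressed red fibrillarin marker or be stained for fibrillarin or UBF, with nucleophosmin outlining the granular component. Without accumulation, marker-defined regions would give a ratio near or below one. Optical blur works against detection, since these structures are close to the resolution limit.

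The plan is workable with that identity check. Cells should be seeded on imaging-grade coverslips, transfected at about 70% confluence with a modest DNA dose, and imaged at a consistent time near 24 h in warm, buffered medium. A high-aperture objective, a pinhole near one Airy unit and unsaturated settings are appropriate. Untransfected cells establish background, and vector cells show the distribution of the tag. Expression limits and scoring criteria should be fixed beforehand, with ratios averaged per cell and then per repeat.

The likeliest result is FC-DFC enrichment in a substantial fraction of cells, above a weaker granular signal and absent from vector controls. The ratio will be a conservative measure of enrichment, and the percentage will describe how common it is at 24 h for tagged protein expressed outside infection.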